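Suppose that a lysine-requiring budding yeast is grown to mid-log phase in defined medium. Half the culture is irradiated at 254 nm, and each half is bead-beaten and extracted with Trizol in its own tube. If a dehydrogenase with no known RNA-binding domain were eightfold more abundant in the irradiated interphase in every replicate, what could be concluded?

The measurement is an amount retained, whereas the claim concerns just one way of being retained. Other routes inflate such totals, and comparison cannot cancel them if they grow with the treatment. Scoring rehydration as drink minus urine, for instance, flatters concentrated milk drinks, because the extra water they hold in the bowel counts as useful fluid.

Here the other route is carry-over of uncrosslinked protein. In human cell extracts it increases when crosslinked complexes are present, leaving a separate unirradiated control too low. Yeast should be suspected of the same, so the dehydrogenase is only a "UV-enriched candidate".

To go further, label the two populations with heavy and light lysine, irradiate one, and combine equal amounts before extraction. Enrichment due to carry-over should fall towards a ratio of one. Then immunoblot equal aliquots of purified complexes with and without RNase. Attached RNA slows a protein in the gel, so claim binding only if digestion strengthens the band at its normal mass.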